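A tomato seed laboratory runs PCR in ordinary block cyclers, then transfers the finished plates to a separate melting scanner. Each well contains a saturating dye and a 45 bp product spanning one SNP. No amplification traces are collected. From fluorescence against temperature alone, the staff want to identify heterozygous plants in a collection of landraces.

Each scan sums the melting of duplexes formed from the finished product, whichever machine made it. Let one allele contribute a fraction p. Random reannealing gives homoduplex fractions p² and (1-p)², leaving 2p(1-p) as early-melting heteroduplexes.

Simple three-group scoring assumes p = 0.5 in heterozygotes, giving 50% heteroduplexes. Now suppose one chromosome mismatches a primer, even at its 5' end. Weaker annealing can delay its first copies. Their descendants match the primer and multiply normally, preserving the deficit. A ratio of 80:20 implies 32% heteroduplexes, and 90:10 implies 18%. The shoulder fades, and the curve approaches the fully matched allele's homozygote.

It follows that extra heterozygote shapes call for investigation. Repeat those wells from fresh PCR. If they persist, sequence about 500 bp with external primers from an atypical heterozygote, a typical one and a homozygote. Replace the assay if either binding site varies. Since p = 1 leaves no shoulder, verify apparent homozygotes too.

For 5' mismatches, this imbalance is inferred from sparse evidence, so test suspect calls against sequence.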